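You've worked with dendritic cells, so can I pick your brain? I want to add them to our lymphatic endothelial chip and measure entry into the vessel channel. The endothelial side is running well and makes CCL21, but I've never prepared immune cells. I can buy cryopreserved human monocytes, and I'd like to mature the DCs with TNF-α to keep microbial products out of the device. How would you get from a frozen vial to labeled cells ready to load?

Allow a week, and I'd try your TNF-α with and without PGE2, since it isn't microbial and usually improves migration toward CCL21. Buy CD14-selected monocytes and budget on recovering a quarter to a half as DCs.

- On day 0, thaw quickly, dilute into warm RPMI with 10% low-endotoxin FBS, and spin at 300 g for 10 minutes. Plate at a million cells/mL with GM-CSF (50 ng/mL) and IL-4 (25 ng/mL).
- On day 3, add half a volume of medium with fresh cytokines. Keep the floating cells, which are your developing DCs.
- On day 5, collect the cells and wash two or three times to remove IL-4, which reduces CCR7 and migration when TNF is the only stimulus. Replate in fresh medium with GM-CSF and TNF-α (20 ng/mL), with or without PGE2 (1 µg/mL), leaving one well immature.
- On day 7, harvest by gentle pipetting. Look for viability above 85% and increased CD83 and CCR7.
- Label with 1 µM CellTracker Green in serum-free medium for 20 minutes at 37°C. Rest for 30 minutes in complete medium and wash twice, since leftover TNF will activate your endothelium.

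Load on the tissue side at 1 to 2 million cells/mL and image over 4 to 24 hours.

Before committing chips, test labeled cells in your chip medium across 5 µm Transwells for three hours, with and without CCL21 (250 ng/mL). Keep the PGE2 if TNF alone falls short. If both preparations migrate poorly, compare unlabeled cells, then try another donor.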